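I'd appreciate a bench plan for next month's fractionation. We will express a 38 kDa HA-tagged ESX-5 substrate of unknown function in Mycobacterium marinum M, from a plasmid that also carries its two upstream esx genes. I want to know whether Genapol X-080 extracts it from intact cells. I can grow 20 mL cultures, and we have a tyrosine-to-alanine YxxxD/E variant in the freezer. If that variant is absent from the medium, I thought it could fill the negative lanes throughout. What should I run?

Make one more plasmid, with both upstream esx genes removed and the promoter, substrate and tag preserved. That should be your extraction negative.

An empty supernatant does not qualify the freezer variant for the job. For one heterologous ESX-5 substrate in M. marinum, changing the motif tyrosine to alanine abolishes release, but Genapol still extracts the protein. Without its esx pair, that substrate is detectable in cells and in neither supernatant nor extract. Motif mutants differ between substrates, so regard release and extractability as two separate questions for yours.

Grow the intact and deletion strains in parallel and harvest at similar density. You can include the point mutant as a control for release. Pellet the bacteria, save the medium and precipitate it with TCA.

Resuspend the unbroken cells in PBS containing 0.5% Genapol X-080 and rotate for 30 minutes at room temperature. Centrifuge, transfer the extract without disturbing the pellet, and keep both.

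Load cells, supernatant and extract from every strain together, because mutants that look identical in the medium can differ in the extract. Probe for HA, then for GroEL, which should stay with the cells, and PE_PGRS, which shows that secretion and extraction worked.

As this is a different substrate, add twofold dilutions of the intact sample. Match its cellular HA signal to that of the deletion and compare the extracts at that dilution. If the deletion is too faint to match or still yields an extract band, try an ESX-5 mutant next and stain intact bacteria to assess exposure. Extraction alone does not prove exposure, since the detergent may reach protein still within the envelope.

The result to look for is an intact-construct band beside a blank deletion extract at matched cellular levels. With that result and no GroEL leakage, report the protein as Genapol-extractable and show all three fractions in the figure.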